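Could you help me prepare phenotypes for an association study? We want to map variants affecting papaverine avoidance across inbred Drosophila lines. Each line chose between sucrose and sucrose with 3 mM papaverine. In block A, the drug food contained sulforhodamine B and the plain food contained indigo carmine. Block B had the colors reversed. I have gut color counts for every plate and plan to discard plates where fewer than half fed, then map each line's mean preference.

Build the phenotype from block A alone. In block B, papaverine may have made the indigo carmine less visible, so flies eating only the drug could pass as unfed and mixed feeders as red. Avoidance there is probably overstated, and participation is only a minimum. Your filter could then discard plates from the very lines most willing to eat papaverine, removing variation you need for mapping.

First, apply your 50% cutoff to block A, dividing colored flies by all flies. Next, compute (red − blue)/(red + blue + purple) per plate and average within lines. More negative means indicate stronger avoidance.

Restore replication with new plates, always putting sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in the plain food, with sides alternated. Also offer every line both dyes in plain sucrose, so that you do not map dye preference by accident.

A block covariate will not rescue B, because the error depends on what each line ate. The fading has only been described qualitatively, so there is no correction to apply. You can check for it by aging blue food with and without 3 mM papaverine.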